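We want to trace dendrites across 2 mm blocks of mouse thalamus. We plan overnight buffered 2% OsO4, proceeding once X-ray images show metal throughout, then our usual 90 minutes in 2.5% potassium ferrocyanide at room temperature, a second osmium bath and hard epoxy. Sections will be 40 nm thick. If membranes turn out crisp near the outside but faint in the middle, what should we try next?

Most people would blame poor penetration of the first osmium bath, but your X-ray check will have excluded that.

Look instead at the next solution, which has the same distance to travel and far less time. Whenever a reagent enters a solid from outside, the surface is being treated while the interior is still waiting. Extra time helps the middle, but also prolongs whatever is happening at the edge.

Ninety minutes of ferrocyanide suits 1 mm samples and can leave gradients at 2 mm, so it is the likely culprit. Yet ferrocyanide can also remove osmium, beginning at the surface, and very long exposure can break tissue apart. Extend it blindly and you might recover the central dendrites while losing the outer ones.

This bath needs its own timing, which osmium's square law cannot be trusted to supply. Nor is there an agreed ceiling. Some labs find damage beyond about 12 hours, yet 17–22 hours followed by more osmium can stain blocks of your size evenly. The reason for the difference is unknown.

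Try a protocol validated for 2 mm brain, including all its later osmium steps. If none fits, give spare blocks 1.5, 6, 12, 18 or 24 hours in buffered ferrocyanide, changing nothing else. Compare edge and centre by electron microscopy, reject times that leave a pale or crumbling rim, and take the shortest that makes central dendrites traceable.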